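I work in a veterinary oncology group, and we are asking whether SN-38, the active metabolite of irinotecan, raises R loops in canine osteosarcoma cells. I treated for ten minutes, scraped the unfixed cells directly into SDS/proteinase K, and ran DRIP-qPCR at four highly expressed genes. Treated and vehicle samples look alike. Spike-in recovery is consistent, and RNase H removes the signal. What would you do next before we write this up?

Repeat it with a recovery period. Rinse off the SN-38 with PBS, leave all dishes in drug-free medium at 37°C for 15 minutes, and then lyse.

SN-38 traps topoisomerase I on cleaved DNA. Immediate SDS prevents resealing, and the resulting nicks probably let nearby R loops unwind during extraction. This mainly affects treated cells, so it can conceal an increase, and neither of your controls detects it.

The timing is borrowed from human cancer lines, so run immediate lysis alongside and look for larger gains after recovery.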